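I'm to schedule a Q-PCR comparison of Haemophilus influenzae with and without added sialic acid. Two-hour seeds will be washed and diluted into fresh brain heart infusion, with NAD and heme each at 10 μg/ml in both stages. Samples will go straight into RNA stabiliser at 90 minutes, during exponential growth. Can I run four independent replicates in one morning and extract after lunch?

The obvious worry is RNA decaying over lunch, but the stabiliser covers that.

More interesting is the seed, wash and early sample, because cells can bring a hidden deficit from one culture into the next. In heme-starvation experiments, sensitive strains from lean seeds can give erratic RNA even at peak counts, probably from dwindling reserves. There, a modest later decline casts doubt backwards, and the seed needs raising to about 2 μg/ml.

That problem requires a heme shortage, and my cells never meet one. They have 10 μg/ml before the wash and the same afterwards.

So I'll schedule it as usual, without a seed titration or extended counts. I'll start four independent seeds, split each between the two treatments, and stagger the pairs so that each is sampled at 90 minutes. I'll extract them together after lunch and analyse the paired differences.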